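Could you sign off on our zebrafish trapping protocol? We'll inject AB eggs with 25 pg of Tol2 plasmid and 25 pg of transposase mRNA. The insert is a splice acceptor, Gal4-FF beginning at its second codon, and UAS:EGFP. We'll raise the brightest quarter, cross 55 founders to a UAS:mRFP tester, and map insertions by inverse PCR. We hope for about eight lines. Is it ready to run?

Not quite. The plan pairs a reduced-strength component with a design that makes it only as a fusion, in whatever quantity a native gene provides. Each is reasonable separately, but stacked losses can probably take a signal from modest to undetectable.

Without its first codon, your Gal4-FF is in just that position. Eight lines from 55 founders is what I'd expect of Gal4-VP16, and you should be prepared for none. Picking the brightest quarter won't warn you, because even a dim batch has a brightest quarter.

Swap in Gal4-VP16. Although it is toxic in excess, trap fusions haven't shown obvious ill effects, so Gal4-FF may be sacrificing your screen for no benefit. The evidence comes from a single backbone, so if you'd like to keep your vector, test it against the Gal4-VP16 version first. Use your planned doses, add controls without transposase, and image everything at three days with fixed settings. Look for dark controls, fluorescent cells in nearly all embryos given transposase, and strong or widespread expression in 20–30%. If yours is visibly fainter, rebuild before raising fish.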